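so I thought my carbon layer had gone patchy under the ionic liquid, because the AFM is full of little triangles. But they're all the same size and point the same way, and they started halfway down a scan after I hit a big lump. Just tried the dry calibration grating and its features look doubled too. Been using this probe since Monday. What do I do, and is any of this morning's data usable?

Replace the probe. It almost certainly chipped or picked up debris when it hit the lump. Identical triangles pointing the same way are images of the tip itself, and the doubled grating confirms it, so they aren't evidence of patchy carbon.

1. Fit a new probe and scan the grating first. Clean the grating by the maker's instructions or use an untouched area, since the old tip may have left ionic liquid on it.

2. If the features are single and sharp, carry on. If they're still doubled, try another area and another probe. Should that fail, rotate the grating by hand. Doubling that turns with it is on the grating, while doubling that stays put points to the probe or instrument.

3. Return to the sample well away from the lump, using the optical view to avoid others. Start in tapping mode with a 1 to 2 µm scan at 0.5 to 1 Hz and a setpoint around 80 to 90 percent of the free amplitude. Raise the amplitude if the tip sticks in the liquid.

4. If you have no spare, dip the probe in isopropanol, let it dry and retest on the grating. That can remove liquid or loose debris, but won't repair a chip.

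Everything before the collision is probably usable, including the first part of that scan. Crop it and flatten it again separately, and compare this morning's earlier images with Monday's to check for gradual blunting.

After the collision, don't use shapes, widths, roughness, coverage or phase contrast. Step heights between broad, flat areas may still be roughly right, but repeat any that matter. Those images can't tell you whether the carbon is intact either, so rescan with the new probe. Real patches will vary in shape and rotate with the sample.

Save a grating image whenever you fit a probe, so you have a quick comparison after the next bump.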